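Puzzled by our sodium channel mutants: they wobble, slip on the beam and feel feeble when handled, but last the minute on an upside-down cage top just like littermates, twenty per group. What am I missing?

You're probably missing how they hold on. Healthy mice climb about, while impaired ones can last the minute by keeping still, hooking their hind paws and wrapping their tails around the bars. When everyone reaches the cutoff, even twenty per group can't exclude a large deficit.

1. Film the hangs and score movement, hooking and tail wrapping. Then use a 3 mm metal rod, about 90 cm long, between posts 60 cm above padding. Run three 60 second trials at least 15 minutes apart, counting reaching a post as success. Controls should lift their hind paws and inch along, while impaired mice tend to dangle and drop. Compare each trial separately, since controls may improve, account for body weight, and treat successes as censored at 60 seconds.
2. Consider poor coordination with preserved strength, which could also cause falls from the rod. Wobbling and beam slips fit ataxia, and low tone can feel like weakness. Normal grip meter readings with abnormal footprints or ladder crossing would support this, especially for a neuronal channel.
3. If it's the muscle channel, Nav1.4, consider myotonia or episodic weakness. Slow relaxation could help maintain a grip, and attacks may miss your test window. Look for myotonic discharges on EMG, and compare grip before exercise and during the rest afterwards.

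I'd start with the filming, rod and a grip meter, scored blind. You can also raise the limit to ten minutes on 1 cm mesh with taped edges, about 40 cm above soft bedding, though mice may still compensate there. If the results remain unclear, compare muscle force under nerve and direct stimulation. Weakness with both implicates muscle, weakness with nerve stimulation alone implicates nerve or junction, and normal force points towards a central or sensory problem.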